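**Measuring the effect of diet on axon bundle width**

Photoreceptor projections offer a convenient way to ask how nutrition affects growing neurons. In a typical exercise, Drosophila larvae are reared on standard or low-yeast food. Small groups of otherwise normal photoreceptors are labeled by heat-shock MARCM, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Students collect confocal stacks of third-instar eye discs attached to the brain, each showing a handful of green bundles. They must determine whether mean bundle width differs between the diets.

The obvious procedure is to measure every green bundle, on the assumption that Gal80 keeps all nonclonal tissue dark. That assumption fails for Bolwig's nerve, the optic nerve of the larva, which should be expected to carry GFP whether or not clones are present. It can pass for an unusually thick retinal bundle. With only two clonal bundles in a specimen, it supplies a third of the measurements, so a diet that merely reduces clone number can seem to change bundle width.

First, examine larvae that have all the transgenes but were never heat-shocked. Expect one fluorescent bundle through each optic stalk and no labeled retinal growth cones in the lamina or medulla. GFP-negative animals cannot substitute, as they show only autofluorescence. Prepare this control on both diets, because the evidence for the nerve's labeling is slim and the mechanism is unknown.

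Second, find the nerve in each experimental stack before measuring anything. It starts near the mouth hooks, crosses the eye-antennal disc without cell bodies there, follows the stalk and ends in the larval optic neuropil. Mark it as excluded. If it cannot be found, look for torn tissue, too shallow a stack or an absent driver or reporter.

Third, measure only bundles that can be followed to green cell bodies in the disc. This requires sparse clones and images spanning disc, stalk and lobe. Take each width at the same landmark, such as the middle of the stalk.

Fourth, if cell types are to be distinguished, use nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5, remembering that the latter stains the nerve too.

Finally, apply identical rules to both diets and compare the means per animal. A disc without labeled cells should provide no measurements. Suspect that an animal lacks Gal80 when its whole photoreceptor field fluoresces, but not when the nerve alone does.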